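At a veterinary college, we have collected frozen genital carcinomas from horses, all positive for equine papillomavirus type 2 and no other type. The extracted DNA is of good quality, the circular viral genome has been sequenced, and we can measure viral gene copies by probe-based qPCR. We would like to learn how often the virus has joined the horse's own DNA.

To insert, a circle must open. If a fraction f of genomes opens at one position, an amplicon crossing it falls to 1 − f relative to retained sequence. Every other amplicon stays at one, so a short E2 assay overlooks openings elsewhere.

Since the position is unknown, cover E1 through L1, including the late region, with adjoining 1–2 kb amplicons. Divide each quantity by an equally long E6/E7 reference. Any tile below the intact-control range suggests integration. This reasoning comes from human papillomaviruses, so confirm E6/E7 retention and some junctions by sequencing.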